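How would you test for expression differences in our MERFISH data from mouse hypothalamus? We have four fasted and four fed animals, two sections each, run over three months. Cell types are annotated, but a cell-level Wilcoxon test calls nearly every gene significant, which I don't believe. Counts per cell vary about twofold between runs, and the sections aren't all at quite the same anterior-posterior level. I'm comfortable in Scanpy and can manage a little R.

I'd use pseudobulk counts and test four animals against four in edgeR. Your Wilcoxon test treats thousands of cells as independent replicates, so even small animal or run differences become significant.

First, match the anatomy. Assign each section an approximate anterior-posterior level from landmarks, outline the nuclei of interest, and keep the range represented in both groups. Then sum raw counts by animal and cell type, pooling the two sections, using scanpy.get.aggregate or decoupler. As a starting point, require about 20 cells per animal and at least three animals per group, and drop genes near the blank barcode level.

In edgeR, use filterByExpr, TMM normalisation and a robust quasi-likelihood fit for each cell type. Normalisation should absorb much of the twofold difference, provided most panel genes don't respond to fasting. If your panel is rich in responsive genes, normalise on a set expected to be stable. Control the false discovery rate at 5%, and report fold changes with plots showing all eight animals.

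Before fitting, colour a pseudobulk PCA by condition, batch and level. Use ~ batch + condition if a few batches each contain both groups. With eight animals you can afford only one or two extra terms, so add mean level only if it clearly matters. If fasted and fed animals were run in separate periods, no model can separate diet from batch, and you'll need a balanced run or independent RNAscope validation. If level differs substantially within animals, section-level pseudobulks in dream, with level as a covariate and animal as a random effect, are a good alternative.

As a positive control, Agrp and Npy should rise in AgRP neurons with fasting, while Pomc tends to fall in POMC neurons. Repeat the analysis leaving out each animal to check that effects keep their direction. Be wary of Agrp apparently rising in neighbouring glia, which usually reflects transcripts assigned to the wrong cell.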